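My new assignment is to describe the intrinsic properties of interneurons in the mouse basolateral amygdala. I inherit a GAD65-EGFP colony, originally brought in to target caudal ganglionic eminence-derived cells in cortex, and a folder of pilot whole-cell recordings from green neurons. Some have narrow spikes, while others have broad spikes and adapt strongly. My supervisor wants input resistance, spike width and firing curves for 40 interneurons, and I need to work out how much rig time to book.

A quick average of that folder would probably describe a mixture of excitatory and inhibitory neurons, with every value pulled toward the principal cells. Selective as this line is in cortex, something like one green cell in three seems to be a principal neuron here. Fluorescence can guide my pipette, but each identity needs separate evidence.

I will begin with histology from several of our mice, staining for CaMKII together with interneuron markers. An inhibitory panel alone would leave the principal cells looking merely unclassified. Dividing the green cells positive for CaMKII by the green cells inspected gives me p. Since the expected fraction rests on little evidence and one antibody, I will ask for Slc17a7 and Gad1 in situ hybridization as confirmation.

The booking follows from N/(1 − p). With p provisionally at one third, 40 interneurons require at least 60 recordings, and failed fills will add to that.

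The habit that matters most is putting biocytin in every pipette and recovering every cell I can. I will call a cell principal if it has densely spiny, pyramidal-like dendrites and CaMKII staining. I will call it an interneuron if it has sparsely spiny dendrites and VGAT-positive boutons. Anything else stays unresolved, including pilot cells that were never filled, and the three groups get separate tables.

Could I just drop the large, broad-spiking cells? They deserve suspicion, but CCK basket cells are also large and have fairly broad spikes, so I would be deleting real interneurons. Should we later add transcriptomes, I can classify by Slc17a7 against Gad1, Gad2 and Slc32a1.

At the end, I will set my recorded principal fraction beside p. Finding almost none would suggest that I had misread the fills or favoured small somata. Then I will repeat the analysis with unresolved cells included and state whether any conclusion changes.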